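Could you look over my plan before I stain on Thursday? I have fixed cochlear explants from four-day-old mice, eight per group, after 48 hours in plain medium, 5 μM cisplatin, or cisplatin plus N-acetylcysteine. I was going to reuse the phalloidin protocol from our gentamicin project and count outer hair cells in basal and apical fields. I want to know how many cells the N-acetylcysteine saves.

Counting phalloidin-stained bundles usually serves for gentamicin, but it can overstate survival after cisplatin, which decapitates several percent of hair cells and leaves their bundles standing without bodies.

On Thursday, add anti-myosin VIIa to all three groups. Image matched lengths from the surface down through the cell bodies, and check each bundle slice by slice. Count it only if its own myosin-positive body lies below. For each region, express each group's mean intact count as a percentage of the plain-medium mean, then compare cisplatin with and without N-acetylcysteine on that basis.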